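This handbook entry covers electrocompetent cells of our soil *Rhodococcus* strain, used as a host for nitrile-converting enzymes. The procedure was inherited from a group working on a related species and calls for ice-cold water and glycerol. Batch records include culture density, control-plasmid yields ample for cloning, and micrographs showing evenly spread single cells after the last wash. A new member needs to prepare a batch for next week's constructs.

1. Keep the washes ice-cold, as written. Room-temperature washing is worth trying when an actinomycete clumps in the cold and transforms poorly, as *Nocardia cholesterolicum* can. Our strain finishes washing as single cells and already transforms well, so there is nothing to correct.
2. Harvest at the density given in the batch records, because growth stage affects competence.
3. Carry out the usual chilled water washes and the chilled glycerol wash. These remove salts that would cause arcing.
4. Resuspend each pellet fully and take the routine micrograph, so that the batch can be compared with earlier ones.
5. Hold the concentrated cells on ice, then use the established pulse and recovery conditions, which are known to suit this host.
6. Include the control plasmid and an aliquot without DNA. The first shows that the cells are competent, and the second should give no colonies if selection is working.
7. Log efficiency as colonies / (micrograms of plasmid × fraction plated). If it lies within the usual range, go ahead with the constructs.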